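A stretch of repeated human DNA can emerge from a genome assembler looking like a bacterial plasmid. This happens when every sequencing read that fails to match the host is counted as bacterial, although host repeats fail to match too.

Electrophysiologists likewise risk taking the largest current during a voltage step as a sodium channel's brief "resurgent" current. A slower current, probably from channels reopening, can supply that maximum by itself. Both measurements credit one source with what several produce.

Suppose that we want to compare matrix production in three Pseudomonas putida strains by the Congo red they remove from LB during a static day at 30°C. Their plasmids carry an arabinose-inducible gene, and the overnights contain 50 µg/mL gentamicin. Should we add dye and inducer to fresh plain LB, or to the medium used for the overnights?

Here too the quantity is defined indirectly, as whatever disappears, so every route of disappearance counts towards it. Missing dye corresponds to the unmatched reads, and precipitated dye to the host repeats among them. Gentamicin can precipitate Congo red in LB, and the solid spins down with the cells, making a poor producer look respectable. The slow current can be excluded by timing, but one spin collects both kinds of dye. Nor is a gentamicin blank dependable, since cells may alter how much precipitates.

Choose plain LB. Keep selection in the overnights, then pellet the cells and resuspend them without antibiotic. Start each strain at OD600 0.05 with inducer and 40 µg/mL dye. After incubation, spin at 14,000 × g for five minutes and read the supernatants at 490 nm, alongside dye-free cultures and cell-free dye medium. None of these cultures or controls should contain gentamicin.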